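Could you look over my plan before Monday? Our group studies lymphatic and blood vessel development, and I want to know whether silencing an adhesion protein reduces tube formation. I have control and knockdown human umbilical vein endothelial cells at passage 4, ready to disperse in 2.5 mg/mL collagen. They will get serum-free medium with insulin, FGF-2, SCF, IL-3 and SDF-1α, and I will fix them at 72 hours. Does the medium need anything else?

Your medium is fine as it stands. Those five factors fall short with dermal lymphatic endothelial cells, which mostly make cords that appear to come apart. That is when you would add forskolin, IBMX, SB239063 and tubacin at the first feeding. Your cells come from umbilical vein, so they are blood endothelium, for which the mixture was developed.

Seed both groups at equal density, feed once the collagen sets, and fix as planned. Verify the knockdown, confirm lumens in cross-section, and compare tube area at preselected positions across independent experiments.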